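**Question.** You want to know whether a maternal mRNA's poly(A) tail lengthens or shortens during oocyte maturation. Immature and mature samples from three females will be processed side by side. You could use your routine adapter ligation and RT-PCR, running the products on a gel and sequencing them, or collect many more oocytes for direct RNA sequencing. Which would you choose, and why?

**Model answer.** The routine option sends every replicate through one workflow, so consistent results could conceal a consistent error. That becomes dangerous when the feature being interpreted changes with the method. Tail composition does: amplicons can show abundant first-position uridine that other methods scarcely detect.

This question, however, concerns only the direction of a length change between stages handled in parallel. Sequencing tends to underestimate absolute length, but under these conditions its trends agree with gel shifts, even where composition is inconsistent. The routine already includes that gel, so the extra oocytes would buy little.

Choose ligation and RT-PCR. Measure the bases between UTR and adapter in merged reads, compare the two stages within each female, and report the direction of change alongside the gel.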